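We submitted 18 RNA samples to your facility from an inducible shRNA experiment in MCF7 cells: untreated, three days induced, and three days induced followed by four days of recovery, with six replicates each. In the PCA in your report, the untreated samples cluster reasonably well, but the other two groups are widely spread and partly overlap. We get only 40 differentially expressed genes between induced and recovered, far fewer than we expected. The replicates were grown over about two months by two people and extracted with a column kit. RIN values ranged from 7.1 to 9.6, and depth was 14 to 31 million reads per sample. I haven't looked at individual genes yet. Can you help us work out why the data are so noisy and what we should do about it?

My best bet is that knockdown and recovery varied between replicates, with some recovered cultures still largely knocked down. Your untreated samples cluster well, which argues against a general sequencing problem, and shRNA effects can easily outlast a four-day washout.

Start by plotting normalised counts for your target and a few known downstream genes in every sample, labelled by date and operator. High target levels in some induced samples indicate uneven induction, while low levels in recovered samples indicate incomplete recovery. If the mRNA has returned throughout, the protein or downstream response may be lagging. A pair that looks exactly reversed suggests a label swap, and any co-expressed fluorescent reporter gives you an independent check.

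The next suspect is a batch effect, since MCF7 cells respond strongly to confluence, passage and serum lot. Colour the PCA by date, operator and extraction batch, and check oestrogen-responsive genes such as GREB1 and TFF1. RNA quality is less likely, but see whether RIN or 3′ coverage bias tracks the spread. Your depth is adequate.

If each replicate was grown as a matched set of three, include that set in the DESeq2 or edgeR model, which may recover many genes. You can also model expression against target level as an exploratory analysis. Exclude samples only for demonstrable failures, and compare both groups with untreated: many shared changes would mean that your 40 genes reflect little recovery.

If recovery was incomplete, reanalysis won't rescue that comparison. Run a qPCR and western pilot at 4, 7 and 10 days after washout. Assuming you use doxycycline, choose the lowest effective dose, refresh it every 48 hours, and remove it by washing three times and replating in tetracycline-free medium. Then have one person grow four matched sets with one serum lot, including time-matched untreated and induced non-targeting controls, and confirm knockdown before submitting.

Send us the dates and operators, and we can check them against the PCA.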